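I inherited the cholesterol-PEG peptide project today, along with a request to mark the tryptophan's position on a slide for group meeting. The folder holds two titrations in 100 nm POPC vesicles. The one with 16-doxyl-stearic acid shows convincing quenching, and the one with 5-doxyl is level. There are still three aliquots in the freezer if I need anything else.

Ordinarily I'd assign the better quencher's depth, but 16-doxyl can quench an exposed tryptophan, probably by snorkeling upward. With 5-doxyl silent, I have no depth to report.

I'll compare acrylamide Stern–Volmer slopes and emission peaks with and without POPC. A mostly unchanged slope and no blue shift would mean exposure, while strong protection plus a blue shift would mean burial. Unbound peptide would look exposed too, so I need a di-8-ANEPPS binding titration. Until then, my slide shows a surface tryptophan labeled "working model, depth not determined."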